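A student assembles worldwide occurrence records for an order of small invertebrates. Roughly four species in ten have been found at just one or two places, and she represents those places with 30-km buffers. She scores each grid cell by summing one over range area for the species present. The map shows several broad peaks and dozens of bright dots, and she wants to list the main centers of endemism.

**How do such dots arise?** Collectors visit few places, so even widespread species may be recorded once. Their tiny mapped ranges concentrate huge weights at collecting sites.

**What should she change?** She should weight each range area A by 1/(A + c), starting at c = 60,000 km², about twenty buffers. Buffer-sized corrections are too weak, because true ranges may be far larger.

**Is that constant final?** No, it is an unvalidated starting point. She should compare widely spaced values and keep the smallest that fades most dots while preserving small, well-documented centers.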